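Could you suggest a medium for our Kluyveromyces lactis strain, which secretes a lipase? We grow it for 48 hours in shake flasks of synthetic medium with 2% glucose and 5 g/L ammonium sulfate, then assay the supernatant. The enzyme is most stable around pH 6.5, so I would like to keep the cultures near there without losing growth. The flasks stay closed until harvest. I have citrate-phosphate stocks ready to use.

Use 2.5 g/L each of ammonium sulfate and urea. Ammonium consumption acidifies the medium, while urea alone raises pH and can markedly slow some yeasts. Together they preserve growth and cancel much of the drift.

Very little buffer then suffices, which matters because even about 35 mM citrate-phosphate can cause a long lag at pH 7. Add 14.2 mM Na₂HPO₄ and 2.9 mM citric acid, adjust to 6.5, and filter-sterilize, since heat decomposes urea. Expect a fall of up to about half a unit. Secreted yields are untested, so pilot growth, pH and lipase activity.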